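A mouse leg muscle hangs in warm buffer with glucose and amino acids. Stretch it, and its growth signals switch on, but protein synthesis doesn't detectably rise. In complete culture medium, both respond. Extra nutrients possibly explain this, though nobody knows which one matters.

Now take retinal pigment cells under red light. Their nitric oxide signal rises in buffer with pyruvate, stays flat without fuel, and falls with succinate, possibly because the fuels enter respiration at different points. In both systems, a properly delivered stimulus can disappoint because of what else is in the bath.

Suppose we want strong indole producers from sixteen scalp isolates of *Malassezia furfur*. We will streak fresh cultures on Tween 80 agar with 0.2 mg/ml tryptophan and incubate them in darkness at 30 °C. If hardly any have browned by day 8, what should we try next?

We would have provided the trigger while assuming that a simplified background supplies everything else. Where that assumption fails, competent cells look incompetent. Tryptophan is our stretch or our light, and the agar is our bath. Collecting more isolates could mean throwing away just the ones we wanted.

So change the base. Tween 80 agar can hide capable producers at this dose, and its lack of added sulfur is one unproven explanation. Don't copy the muscle remedy and add everything, because this yeast pigments best with tryptophan as its nitrogen source and a separate carbon source. Sulfate helps, while cysteine and methionine don't. Replate on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and give anything still pale about ten days on a glucose, salts and lipid medium containing sulfate.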